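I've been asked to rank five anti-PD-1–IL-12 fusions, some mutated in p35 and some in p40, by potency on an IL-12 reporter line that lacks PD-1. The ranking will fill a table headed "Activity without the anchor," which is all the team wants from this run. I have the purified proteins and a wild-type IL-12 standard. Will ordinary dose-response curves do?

I should run the ordinary curves and rank the fusions by potency. I'll dilute all five and the standard over the same molar range, include untreated wells, and go high enough to see signaling. Then I'll fit EC50 values where the curves support them and report a bound for anything too weak to fit.

I would need more if this ranking were meant to choose the mutant that benefits most from anti-PD-1. Weakness doesn't predict that. On reporters that do carry PD-1, targeting gives a large boost to a p40 mutant with poor cell binding and next to none to a weakened p35 mutant that still attaches. For that job I'd look at binding to intact cells without the antibody, then compare targeted and untargeted fusions.

But our table asks only how active each protein is when it has no PD-1 to hold. These cells measure exactly that, and the ranking makes no prediction about targeting. I'll set up the plates as requested and list the five from most to least potent.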